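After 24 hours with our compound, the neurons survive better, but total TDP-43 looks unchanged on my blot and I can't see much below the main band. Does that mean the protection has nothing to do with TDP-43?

No, it doesn't. TDP-43 tightly regulates its own level, and its location, solubility and splicing activity can all change while the total stays constant. Fragments are also often too scarce to see on a routine blot, so their apparent absence tells you little.

I'd look at localisation first, by staining for TDP-43, MAP2 and DAPI and comparing nuclear-to-cytoplasmic ratios. Include uninjured neurons and your injury condition, each with and without compound. Sample at around 6 hours as well as 24, because late samples contain only the survivors.

Next, blot both the RIPA-soluble fraction and the urea-solubilised pellet, since clearing a lysate discards aggregated protein. Use an antibody that recognises C-terminal fragments, a sensitive chemiluminescent substrate and a staurosporine-treated positive control. If you're using Proteintech 10782-2-AP, it can miss the endogenous 35 kDa fragment and so hide a decrease. Abcam ab57105 may do better, but this varies between labs, so compare them on your neurons' soluble fraction. Reduced cleavage could simply reflect less apoptosis, though. For function, measure a splicing target by RT-PCR, such as the STMN2 cryptic exon in human neurons or Sort1 exon 17b in mouse.

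If the injury itself changes none of these, another mechanism becomes more likely. A useful cross-check is whether the compound protects equally well against an unrelated insult, which would suggest a general survival effect.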